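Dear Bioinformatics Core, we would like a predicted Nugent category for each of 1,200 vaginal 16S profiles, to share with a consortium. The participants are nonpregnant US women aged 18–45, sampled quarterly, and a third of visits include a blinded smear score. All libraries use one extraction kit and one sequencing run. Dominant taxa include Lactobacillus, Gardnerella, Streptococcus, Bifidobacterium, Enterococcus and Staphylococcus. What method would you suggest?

Thank you for the details. Batch effects are normally our first question, but a single kit and run make them a minor concern. We would pay more attention to the breadth of your collection, which exceeds what the target scale was designed to describe. A conversion that follows the official rules can succeed on familiar samples and be consistently wrong for a small group, while overall agreement looks good.

For you, that group includes the Enterococcus- and Staphylococcus-dominated samples. Morphotype arithmetic assigns them 4–6 because they lack lactobacilli, and the consortium would receive too many intermediates.

On actual smears, these communities most often score 0–3. This is an observation without a tested explanation, so we would predict from your paired visits and avoid any rule that raises the score whenever Lactobacillus reads fall.

We will match your taxon names to VALENCIA and assign each sample to the centroid with the highest Yue–Clayton similarity, inspecting low values and near ties. The IV-C subtypes will stay separate, since that group gives mixed scores overall. We will then tabulate smear categories by subtype, counting women as well as visits. Each unscored visit will receive its subtype's commonest category, with 0–3 as the provisional expectation for C2 (Enterococcus) and C4 (Staphylococcus) if your pairs are few.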